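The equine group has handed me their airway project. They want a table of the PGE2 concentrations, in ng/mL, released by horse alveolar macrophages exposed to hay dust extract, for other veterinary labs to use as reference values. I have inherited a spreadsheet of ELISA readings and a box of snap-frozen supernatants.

Reference values must be absolute, and my ELISA may only track relative output. Activated macrophages release other cyclooxygenase products that could bind the antibody and inflate the readings. I therefore need liquid chromatography with tandem mass spectrometry. I will add 2 ng of PGE2-d4 per mL before extraction, resolve PGE2 from PGD2, convert the PGE2/PGE2-d4 area ratio using a standard curve, and divide by sample volume. Evidence for the bias is mixed and may not extend to horses, so I will compare paired aliquots instead of borrowing a correction.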